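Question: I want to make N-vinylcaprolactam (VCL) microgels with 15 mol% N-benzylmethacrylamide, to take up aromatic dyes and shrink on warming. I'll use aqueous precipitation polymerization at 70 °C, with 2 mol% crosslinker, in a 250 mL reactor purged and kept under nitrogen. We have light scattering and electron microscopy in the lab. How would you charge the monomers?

Best answer: Oxygen inhibition is the usual worry, but your nitrogen takes care of that. I'd think harder about pairing a quick, water-shy monomer with a slow one. Whichever reacts first determines what the other has to join, and sufficiently hydrophobic chains may leave the latecomer out altogether.

That is the suggested explanation for the behavior of short-spacer pyrazole methacrylamides. Charged together with VCL at 15 mol%, they can give uniform, almost VCL-free spheres instead of acquiring a VCL shell. Your benzyl group also sits near the backbone, so you might get handsome particles that never shrink. This is only a suspicion, and the same threshold needn't apply.

Run two small pilots. Charge everything together in one, and in the other, initiate VCL and crosslinker about three minutes before adding comonomer. Dialyze and dry both, quantify the aromatic protons in weighed samples by NMR against a standard with separate peaks, and compare dispersion sizes at 20 and 50 °C. If VCL is being excluded, the delay should lessen the enrichment. Adjust its length from the measured composition.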